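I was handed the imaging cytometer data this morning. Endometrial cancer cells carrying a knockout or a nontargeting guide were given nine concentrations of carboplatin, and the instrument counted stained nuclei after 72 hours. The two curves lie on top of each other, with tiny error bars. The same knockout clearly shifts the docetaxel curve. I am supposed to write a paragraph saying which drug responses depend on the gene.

What am I counting? A cell damaged by carboplatin may arrest for days before dying, and its nucleus still counts. That could hide even tenfold resistance. Tiny error bars only show precision, and docetaxel validates the timing only for docetaxel.

I'll run 72-hour and 120-hour exposures together, three independent times, seeding so that untreated wells keep growing. At each time I'll normalize each line to its untreated wells and calculate IC50(knockout)/IC50(control). Evidence for such masking is thin, so the curves may still overlap. For now I'll write, "No carboplatin difference was detected at 72 hours; longer exposures were not tested."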